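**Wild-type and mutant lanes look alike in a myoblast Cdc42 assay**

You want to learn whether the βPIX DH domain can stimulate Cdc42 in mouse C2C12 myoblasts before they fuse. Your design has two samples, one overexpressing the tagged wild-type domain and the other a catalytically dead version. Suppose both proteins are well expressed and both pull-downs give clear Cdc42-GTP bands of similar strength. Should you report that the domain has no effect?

**What may be wrong.** These two lanes cannot distinguish neither fragment acting from both acting. In PC12 cells, overexpression of either the wild-type or the dead βPIX DH domain raises active Cdc42. The probable explanation is that the fragments still bind myosin II and displace endogenous exchange factors that it normally suppresses. The rise is not established in myoblasts, and results are mixed across laboratories, so find out what happens in your line.

**What to do.**

1. Repeat the experiment with a third sample expressing just the tag. This matters most, because it supplies the missing baseline.
2. Transfect all three samples in one session under matching conditions, and harvest them after the same interval.
3. Blot each pull-down and its input lysate for Cdc42. Divide the GTP-bound signal by the total signal.
4. Compare each fragment with the tag sample, and confirm the pattern in fresh transfections.
5. Look at the endogenous exchange factor's association with myosin. One approach to try is immunoprecipitating βPIX with an antibody raised against a part of the protein outside DH, so that the fragment stays behind. Probe for myosin IIB and βPIX, and calculate myosin per recovered βPIX. A drop relative to the tag demonstrates less association, though it cannot prove direct competition or Cdc42 activation.

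**How to read the outcome.** If both fragments exceed the tag in Cdc42 activity, both stimulate the pathway, and your original design was hiding it. If the dead fragment consistently falls below the tag, you can use it as an inhibitor under those conditions. If it repeatedly matches the tag, it is a reasonable negative control for this readout.

**What to report.** Plot all three samples with the tag as the reference. Write that the domain has no detectable effect only when the wild type also matches that reference.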